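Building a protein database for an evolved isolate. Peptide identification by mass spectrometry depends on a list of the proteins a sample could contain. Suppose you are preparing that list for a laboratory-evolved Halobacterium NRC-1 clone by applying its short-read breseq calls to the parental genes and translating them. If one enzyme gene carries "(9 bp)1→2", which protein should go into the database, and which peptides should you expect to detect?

Establish the DNA structure before translating it. Nine extra bases suggest three extra amino acids in an otherwise intact enzyme. In Halobacterium, however, such a call can represent a whole insertion sequence of a kilobase or more, with only its duplicated target shown. An element of that size interrupts the coding region, and a search for the three-residue variant would pursue a peptide the cell never makes. True nine-base duplications also arise, through replication slippage, and the notation does not separate the two.

First subtract the parent's calls. Withhold all new 1→2 duplications of about 8–11 bp from automatic translation, treating them as probable insertions. Amplify each locus with flanking primers and compare the product with its predicted length on a 1% agarose gel. Purify it and use Sanger sequencing to read the junctions and identify any element. Translate the sequence actually found, continuing into an inserted element as far as the first in-frame stop.

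For this enzyme, mark the gene as probably disrupted, and build its database entry and expected peptides from the sequenced PCR product.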